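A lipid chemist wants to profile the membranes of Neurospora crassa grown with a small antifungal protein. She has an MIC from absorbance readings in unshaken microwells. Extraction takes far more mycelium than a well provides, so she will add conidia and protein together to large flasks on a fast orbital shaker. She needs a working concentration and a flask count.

A hasty choice of MIC/10 assumes a harvest that may never appear. The MIC marks where growth fails in still wells. Flask yield, Y(c), arises under different mixing, aeration and volume, and can reach zero near MIC/60, even with more nutrients and spores.

Collecting mass M takes M/Y(c) flasks, rounded up, so no number suffices when Y is zero. She must therefore measure Y under her final conditions, halving from MIC/16 to about MIC/1,000 beside an untreated control, and select reproducible partial growth. The shift is not established for Neurospora, so the range may need extending either way.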